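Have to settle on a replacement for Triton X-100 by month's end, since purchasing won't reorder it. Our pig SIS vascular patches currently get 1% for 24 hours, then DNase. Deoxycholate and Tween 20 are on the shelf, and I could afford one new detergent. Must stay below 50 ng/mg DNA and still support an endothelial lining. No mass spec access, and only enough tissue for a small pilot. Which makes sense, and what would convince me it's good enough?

I'd buy Tergitol 15-S-9. It is a nonionic detergent widely used to replace Triton, so you can start at 1% for 24 hours with your DNase step unchanged. Tween 20 is probably too mild. Deoxycholate is a good fallback if you need stronger cell removal, but it requires thorough washing and can gel or precipitate with acid, calcium or magnesium, so rinse it out before adding DNase buffer.

Pilot 1% Tergitol against 1% deoxycholate for 24 hours, with your remaining Triton or existing patches as the benchmark. Split tissue from each of three pigs randomly across the treatments, using small punches to stretch it, and keep washing and sterilization identical. Jejunal SIS has visibly smooth and wrinkled regions side by side, and poorer endothelial survival on the wrinkled one can outweigh the detergent effect. With little tissue, use the smooth region for every arm, including the benchmark. If your patches will include both, compare the detergents within each region.

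I'd be convinced by DNA below 50 ng/mg dry weight in every pig by PicoGreen, no nuclei on H&E or DAPI, and day-7 endothelial coverage comparable to Triton, with about 90% viability on smooth tissue and continuous VE-cadherin or CD31 junctions. Suture retention should also stay within about 20% of your current patches. You don't need mass spec, because testing a 24-hour scaffold extract on cells checks for harmful leachable residue.

If DNA narrowly fails, extend the DNase step before raising the detergent, and if the extract is toxic, wash longer. Start the deoxycholate arm while the order ships, since a pass there secures your deadline.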